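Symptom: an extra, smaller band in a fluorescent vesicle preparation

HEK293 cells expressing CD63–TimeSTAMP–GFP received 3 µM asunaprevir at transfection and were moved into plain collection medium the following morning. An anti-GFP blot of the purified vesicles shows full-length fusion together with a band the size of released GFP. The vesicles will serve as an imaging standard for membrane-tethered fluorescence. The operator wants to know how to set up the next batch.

Keep 3 µM asunaprevir present throughout production, including in the collection medium. The medium change probably allowed the NS3 linker to cut.

Using the inhibitor is a mistake when you need soluble cargo, because the resulting vesicles barely cleave even after washing and warming. Your standard calls for tethered GFP, so lasting blockage suits it and ordinary drug treatment is right.

Prepare a fresh batch, purify as usual, and blot equal particle numbers beside the old lot. Accept it if the fusion is strong and the smaller band is faint or absent.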